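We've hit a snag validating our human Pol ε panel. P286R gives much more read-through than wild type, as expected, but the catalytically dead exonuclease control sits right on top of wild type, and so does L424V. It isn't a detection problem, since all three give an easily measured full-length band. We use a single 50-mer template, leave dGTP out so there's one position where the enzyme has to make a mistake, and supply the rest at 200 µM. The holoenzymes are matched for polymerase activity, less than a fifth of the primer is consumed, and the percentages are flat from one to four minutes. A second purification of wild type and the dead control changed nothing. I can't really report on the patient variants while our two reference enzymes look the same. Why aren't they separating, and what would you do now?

My best bet is your choice of missing nucleotide. Without dGTP, the mistake falls opposite a template C, which wild-type human Pol ε can read through about as readily as exo-dead. It mainly inserts A, which may escape proofreading. A strong mutator like P286R still stands out. This may not hold in every setup, so check it with your two references.

1. Order templates with a single A, G or T, omit dTTP, dCTP or dATP respectively, and run them beside your current one. Choose the widest separation. Keep the other dNTPs at 200 µM, since lowering them is unlikely to rescue C and can erase the difference at other bases.

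2. Rule out contaminating dGTP, since correct insertion gives neither enzyme anything to proofread. Try fresh, high-purity stocks, and spike in 1 to 100 nM dGTP to see how little reproduces your band. If doubt remains, sequence the new strand: A opposite C supports misincorporation, while G suggests contamination or template carryover.

3. Wild type may have little exonuclease activity in your buffer, although the second purification makes a bad prep unlikely. Incubate both enzymes with a terminally mismatched primer and no dNTPs. Only wild type should degrade it. If neither does, check the construct and that the primer has no phosphorothioates, and try about 8 mM magnesium.

I'd run the stock comparison and exonuclease check while the oligos are coming. Keep your DNA excess and timing, include four-dNTP controls, and quantify read-through as full-length over full-length plus stalled. Flat percentages are what you want, provided both bands keep growing, because they suggest stalled products aren't being rebound.

If the references still overlap, move to lacZ gap-filling, supported by direct excision rates. Don't call L424V normal yet, because this assay currently misses even complete loss of proofreading.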